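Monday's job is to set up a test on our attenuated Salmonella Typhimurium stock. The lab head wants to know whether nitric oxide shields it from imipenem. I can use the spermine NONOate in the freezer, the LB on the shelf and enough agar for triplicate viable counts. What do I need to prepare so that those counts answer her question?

First on my list is a second medium. She is asking about the strain, and LB alone could give me a misleading no. Salmonella gets very little protection in rich broth from an NO dose that carries most cells through imipenem in minimal glucose. The evidence is narrow, one strain of it and one of E. coli with these reagents and this dose, so I'll test our stock directly.

I'll make LB with 4% glycerol and minimal E salts with 0.4% glucose, and grow cells in each. Overnight cultures won't do for the challenge, because imipenem barely kills stationary Salmonella. I'll catch them at OD600 0.6 and dilute about 1:50, keeping each in the medium it grew in.

That makes ten tubes per replicate. Each medium needs four: nothing added, donor at 750 µM, imipenem at 12.5 µg/ml, and the pair together. The last two are broth with 50 µM CCCP, alone and with imipenem. CCCP protects in broth, so it's my positive control.

I'll plate just before dosing and try 2.5 hours for the second sample. After divided by before gives survival. Then I'll set drug plus donor against drug alone, one medium at a time.

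If imipenem doesn't kill or CCCP doesn't rescue, the assay needs repair. If the donor itself kills, I'll cut the dose. If nothing but CCCP rescues, I'll confirm NO delivery before telling her no.

I mustn't oversell a difference. Better preservation of the proton motive force in broth is the likely reason, but NO may simply halt growth more thoroughly in minimal medium, and my counts won't settle that.

Good protection in both means we carry on in LB. Much stronger protection in E salts means I report medium-dependent tolerance, naming both recipes. I'll make both media today.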